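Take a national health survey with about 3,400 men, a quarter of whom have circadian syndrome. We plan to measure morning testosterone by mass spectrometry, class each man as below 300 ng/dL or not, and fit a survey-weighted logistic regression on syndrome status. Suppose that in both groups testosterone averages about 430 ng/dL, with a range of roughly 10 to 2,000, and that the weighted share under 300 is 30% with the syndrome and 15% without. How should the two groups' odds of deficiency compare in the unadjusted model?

We should find that men with circadian syndrome have about 2.4 times the odds of testosterone deficiency. Their odds are 0.30/0.70, or 0.43, compared with 0.15/0.85, or 0.18, in men without the syndrome. With syndrome status as the only predictor, the weighted logistic regression simply reproduces this ratio, giving a coefficient of about 0.89.

With values running from 10 to 2,000 ng/dL, we might wonder whether a few extreme men could create the association. They could pull a mean, but our model sees only which side of 300 each man falls on. A man at 10 counts the same as one at 290, and a man at 2,000 the same as one at 310. The numbers are also large. Ignoring weights, we expect roughly 255 deficient men among 850 with the syndrome and 380 among 2,550 without it. Even moving ten men in the syndrome group from deficient to normal would lower the ratio only to about 2.3, so we have no reason to trim the extremes.

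The equal averages do not conflict with this, since groups with the same mean can differ in spread or skew and so in the share below a cutoff. We would report an unadjusted odds ratio of about 2.4, corresponding to twice the prevalence of deficiency, with a design-based confidence interval that should lie well above 1.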